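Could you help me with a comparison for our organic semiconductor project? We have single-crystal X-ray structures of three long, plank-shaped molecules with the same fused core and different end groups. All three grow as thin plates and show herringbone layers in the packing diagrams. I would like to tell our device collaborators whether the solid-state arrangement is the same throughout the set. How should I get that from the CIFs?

Plan on two tests for each of your three pairs, because each test covers a weakness in the other.

Begin in XPac, selecting equivalent atoms of the fused core and keeping the default tolerances. If it finds a 3-D construct, meaning a shared arrangement that repeats in three dimensions, look at which molecules are in it. XPac can give that answer after matching just every other molecule. Its dissimilarity index won't warn you, since the skipped ones contribute nothing to it.

Next, open Crystal Packing Similarity in Mercury, which will show up unmatched neighbours. Allow molecular differences and start at 20% for distances and 20° for angles. The crucial change is the cluster size. Fifteen planks, the default, can all lie in one double layer and match perfectly however the next is placed. Use 30 if your computer can manage it, and no fewer than 20.

Then turn the overlay so that you see the layers edge-on. No particular count guarantees that you have gone beyond a double layer, so check by eye and increase it if needed. Look at near misses too, to judge whether the tolerances suit these molecules.

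Write down how many molecules matched with each root-mean-square deviation (RMSD), as that figure also leaves out the failures. Put the cells into a common setting and follow up any axis that doubles.

Tell your collaborators that a pair is isostructural only if the construct contains every molecule and the larger cluster matches in full. Send the index, count, RMSD, atom selection and tolerances. Until the overlay is done, say only that the pair shares a 3-D construct. If the tests conflict, explain which subset or layer is shared and what changes elsewhere.

Please don't skip the third pair. The layer your first compound shares with the second may differ from the one the second shares with the third.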